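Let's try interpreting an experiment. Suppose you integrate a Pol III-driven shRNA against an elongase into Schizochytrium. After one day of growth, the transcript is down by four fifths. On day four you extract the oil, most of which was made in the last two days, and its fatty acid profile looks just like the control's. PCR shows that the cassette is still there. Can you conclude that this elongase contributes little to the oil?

Not yet, because you measured silencing before most of that oil existed. In this organism, knockdown can wear off as a culture ages, even with the cassette in place. Your elongase message may have come back, or it may have stayed low. To find out, run RT-qPCR at 24, 60 and 96 hours on three independent transformants, with equally old controls lacking the hairpin and a reference gene that is steady across growth phases. Read the oil profile against the late values. If the message has largely recovered, conclude that you haven't yet tested the enzyme's role.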